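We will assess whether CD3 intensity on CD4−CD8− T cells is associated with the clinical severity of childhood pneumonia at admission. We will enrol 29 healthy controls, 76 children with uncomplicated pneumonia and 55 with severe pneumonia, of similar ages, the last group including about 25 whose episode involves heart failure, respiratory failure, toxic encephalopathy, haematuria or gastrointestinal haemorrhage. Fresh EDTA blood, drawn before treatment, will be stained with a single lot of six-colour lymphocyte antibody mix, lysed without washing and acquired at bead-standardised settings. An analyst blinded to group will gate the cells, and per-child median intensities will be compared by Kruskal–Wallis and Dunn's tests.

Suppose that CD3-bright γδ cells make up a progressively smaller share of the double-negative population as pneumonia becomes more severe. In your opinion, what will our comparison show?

The straightforward expectation is that median CD3 intensity will fall with severity, because losing bright γδ cells moves each child's median towards the dimmer double-negative cells.

One might worry that about 25 of the 55 severe cases have other conditions. These could confound the comparison if they were independent illnesses that altered T cells. Here, however, they arise within the pneumonia episode and are part of what makes it severe, so excluding them would remove the sickest children from a study of severity. Similar ages, pretreatment sampling, one antibody lot, standardised settings and blinded gating leave little room for a spurious gradient.

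The expectation therefore holds. Intensity should be highest in controls, intermediate in uncomplicated pneumonia and lowest in severe disease. Given an appreciable shift in γδ share, Kruskal–Wallis should be significant, with Dunn's test clearest for controls versus severe cases and adjacent comparisons depending on the size of each step. This would be a real association reflecting subset composition, requiring no CD3 loss from individual cells.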